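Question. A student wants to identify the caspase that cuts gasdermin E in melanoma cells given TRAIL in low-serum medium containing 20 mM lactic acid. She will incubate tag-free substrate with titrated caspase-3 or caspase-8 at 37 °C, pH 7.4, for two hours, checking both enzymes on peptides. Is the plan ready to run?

Model answer. Two different candidates are being judged at one customary setting. Whichever works best elsewhere will be underrated. Similarly, a bacterial mutant can seem to have lost indole's protection against an antibiotic when it merely needs a different indole dose.

Here the setting is pH. These cells probably acidify, so the neutral assay could wrongly exclude caspase-8 despite good peptide activity.

Limited evidence shows that caspase-8 cuts gasdermin E markedly better at pH 6.5, at caspase-3's own site, Asp270, and it appears to bypass caspase-3 in acidified cells. The plan therefore needs revising. Before titrating, she should test 100 nM enzyme on 2 µM substrate at pH 7.4, 7.0 and 6.5, with enzyme-free controls, then match later assays to the cells' measured pH.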